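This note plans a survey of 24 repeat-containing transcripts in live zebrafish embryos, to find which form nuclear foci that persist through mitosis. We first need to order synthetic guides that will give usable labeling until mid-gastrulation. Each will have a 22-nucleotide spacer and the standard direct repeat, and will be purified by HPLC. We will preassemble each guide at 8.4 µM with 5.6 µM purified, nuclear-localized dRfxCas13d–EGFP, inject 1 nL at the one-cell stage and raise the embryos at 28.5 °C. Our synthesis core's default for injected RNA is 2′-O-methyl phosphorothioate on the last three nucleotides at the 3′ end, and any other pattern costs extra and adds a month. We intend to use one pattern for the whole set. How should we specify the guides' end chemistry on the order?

The choice turns on which end of the guide is exposed and how long it must last. At 28.5 °C, mid-gastrulation comes about eight hours after fertilisation, long enough for unprotected RNA to be at risk.

Cas13d guides carry the direct repeat at the 5′ end and the spacer at the 3′ end. The protein grips the repeat, leaving the spacer's end as the more plausible site of exonuclease attack. The default therefore protects the appropriate end.

An unprotected 5′ end could still matter for free guide. However, the guide-to-protein ratio is 8.4/5.6 = 1.5, so preassembly should load most of the protein, and losing the spare third would cost little. Modifying the repeat would offer uncertain benefit while altering the region that the protein recognises. If the repeat is the unprocessed form, the protein could also trim those modifications away, since inactivating target cleavage does not abolish guide processing.

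The 3′ modifications might instead weaken targeting, but they leave 22 − 3 = 19 spacer nucleotides untouched, and 2′-O-methyl residues pair well with RNA. Any effect on cleavage is irrelevant to a dead enzyme.

Dilution is also unlikely to decide the matter. The injection delivers 5.6 µM × 1 nL = 5.6 fmol of protein, and 5.6 × 10⁻¹⁵ × 6 × 10²³ gives about 3 × 10⁹ molecules. Assuming 10,000 cells, that is 300,000 per cell, still ample if several times lower, and end chemistry would not change dilution anyway.

The order should specify the core's default for all 24 guides: 2′-O-methyl phosphorothioate on the last three 3′ nucleotides, with the 5′ end unmodified. Usable labeling through mid-gastrulation is likely, although it will vary with transcript abundance and repeat accessibility. Confidence is fairly high that a custom pattern would not repay its cost and delay.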